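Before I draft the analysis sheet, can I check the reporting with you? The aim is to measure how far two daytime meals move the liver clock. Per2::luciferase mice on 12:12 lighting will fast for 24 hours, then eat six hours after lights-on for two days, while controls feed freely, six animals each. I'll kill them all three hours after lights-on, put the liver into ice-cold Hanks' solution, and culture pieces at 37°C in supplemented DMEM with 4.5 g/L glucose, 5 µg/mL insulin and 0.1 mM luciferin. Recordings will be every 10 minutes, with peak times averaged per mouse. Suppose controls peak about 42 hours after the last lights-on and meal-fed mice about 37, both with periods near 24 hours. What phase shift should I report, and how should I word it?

The first thing I think about is that you're reading the clock after chilling the liver, cutting it and warming it in fresh medium containing insulin, all of which can nudge its phase. Could the peaks just be telling us when the cultures were made?

If preparation had overridden the phase in the animal, both groups would peak together, since they're collected at the same time and handled identically. Yours would peak about 39 and 34 hours after collection, so the tissue has kept a difference that it brought from the mice. Any shift common to both groups drops out on subtraction. They could respond a little differently because they start at different phases, but that requires a difference to exist already, and strong resetting would tend to draw them together. I'm comfortable taking the comparison as it stands.

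The periods are both near 24 hours, so a faster clock in the dish can't account for five hours by the second day. The direction makes sense as well. Food six hours after lights-on arrives about six hours before mice normally begin their main feeding, and the liver follows mealtimes readily.

So report a phase advance of about five hours. Subtracting 24 from each peak time puts controls at projected zeitgeber time 18 and meal-fed mice at 13, with lights-on as zero. In the sheet, define the shift as control minus meal-fed, so that advances are positive, and calculate its confidence interval from the six mouse averages in each group.

I'd write: "A 24-hour fast followed by two daily meals at ZT6 advanced the PER2::LUC peak in liver explants by approximately 5 hours relative to freely fed controls (projected ZT13 versus ZT18; six mice per group), with periods near 24 hours in both groups."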